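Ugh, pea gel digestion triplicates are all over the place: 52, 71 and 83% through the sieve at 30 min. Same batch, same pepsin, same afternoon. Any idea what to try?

My first bet is the sieving step. Pea gel fragments can clump and block the mesh, so small differences in pouring and rinsing can move the result a lot. Sieve the whole contents of each tube on a clean, wetted mesh, pouring evenly across it, and use a small, fixed rinse and drain, say 10 mL and two minutes, with no pushing. Before changing anything, look at the run order, since a steady rise suggests that later tubes kept digesting while they waited, and a fall suggests a progressively clogged sieve.

Next is the starting material. At 30 min, many pieces may be close to the mesh size, which magnifies small differences in cutting. Trim off any skin, press or dice all the gel the same way, and mix it before weighing out portions.

Then check pH and mixing. Pea protein buffers strongly and pushes the pH up during digestion, which slows pepsin. Measure each tube at 0, 10 and 30 min and correct it to your target with HCl. Prewarm the fluids to 37 °C and make sure the gel moves freely in every tube. Stagger the starts by five minutes, and stop each at exactly 30 min by bringing it to about pH 7 and sieving straight away.

The quickest way to separate these is to run three tubes without pepsin alongside three with it, all from one pooled mince. Scatter without pepsin points to the sieving or mechanical handling, while scatter only with pepsin points to pH, timing or digested fragments turning sticky. Rinse each retentate a second time too. If much more passes and the numbers converge, it was clumping or a blocked mesh. If your gel is sticky, pour a spare tube into a dish and look for lumps wider than the mesh openings before diluting or neutralising, since either may break them up. Weighing the dried retentate and filtrate will also reveal any losses.

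If it stays noisy, use larger portions and five or six replicates, and add 15 and 60 min points, as 30 min may be the steepest part of the curve. Keep all three existing values, since none is an identifiable outlier.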